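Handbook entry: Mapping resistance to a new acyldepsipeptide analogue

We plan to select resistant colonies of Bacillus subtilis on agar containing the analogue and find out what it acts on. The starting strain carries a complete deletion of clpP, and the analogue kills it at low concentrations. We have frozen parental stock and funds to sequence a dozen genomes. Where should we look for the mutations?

1. Check the genotype. In B. subtilis with two extra clpP copies, resistance to ClpP-activating acyldepsipeptides still arises at roughly the single-copy frequency, with just one copy mutated, so every copy needs sequencing first. This strain has no clpP to mutate, and killing cannot depend on ClpP.

2. Select from independent cultures, so that isolates are not all siblings.

3. Restreak colonies and measure their minimal inhibitory concentrations to confirm resistance.

4. Go straight to whole-genome sequencing of isolates and parent, and follow up genes that are mutated repeatedly.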